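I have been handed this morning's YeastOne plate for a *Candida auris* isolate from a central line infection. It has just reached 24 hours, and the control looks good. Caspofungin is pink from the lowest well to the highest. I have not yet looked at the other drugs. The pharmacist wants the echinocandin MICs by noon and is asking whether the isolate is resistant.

Writing "above 8 mg/L, resistant" could mislabel a wild type, because inhibited cells can still turn the dye pink. I need the magnifying mirror. Ignoring color, I will take the lowest caspofungin concentration showing about half the control's growth, going off-scale only if none does. I will note this off-label endpoint. Then I will read micafungin and anidulafungin by color. If either exceeds 0.25 mg/L, I will suspect an *FKS1* mutation and request sequencing. That cutoff is a thinly supported screen, so I should check it against our sequenced isolates.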